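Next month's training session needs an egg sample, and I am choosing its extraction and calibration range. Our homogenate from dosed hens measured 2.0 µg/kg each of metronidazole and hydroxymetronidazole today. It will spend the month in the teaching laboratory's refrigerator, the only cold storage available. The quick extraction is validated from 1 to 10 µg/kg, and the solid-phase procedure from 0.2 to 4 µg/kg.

Freezing today at −20 °C would preserve these levels, but refrigeration will not, so I must plan for the remainder. Metronidazole should be near 2.0 × 0.40 = 0.8 µg/kg and its metabolite near 2.0 × 0.25 = 0.5 µg/kg. Both fall below the quick method's limit.

I will use the solid-phase procedure, with egg-matrix standards at 0.2, 0.4, 0.8, 1.5 and 3 µg/kg. Since these factors have little evidence behind them, I will check replicate aliquots against fresh standards halfway through the month, while the plan can still change.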